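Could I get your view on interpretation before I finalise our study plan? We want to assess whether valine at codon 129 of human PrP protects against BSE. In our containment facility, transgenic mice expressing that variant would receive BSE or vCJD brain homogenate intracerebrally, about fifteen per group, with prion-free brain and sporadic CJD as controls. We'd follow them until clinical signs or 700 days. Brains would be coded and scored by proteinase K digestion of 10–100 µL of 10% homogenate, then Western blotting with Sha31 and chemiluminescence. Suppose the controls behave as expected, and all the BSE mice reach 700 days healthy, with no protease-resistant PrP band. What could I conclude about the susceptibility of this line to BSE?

Let's ask what our positive control really calibrates. Sporadic CJD shows that the mice support a human prion and that the blot detects its abundant product. BSE is a different strain crossing a species barrier, so it may replicate slowly, accumulate in spleen more than brain, or produce PrP that resists proteinase K less well. Using the same assay on both groups doesn't cancel those differences. Sha31 should recognise either, so the antibody isn't our worry.

How big is the blind spot? We're digesting just 1 to 10 mg of brain, and a conventional blot loses the signal at roughly a hundredth to a thousandth of terminal levels. Bioassay and seeded amplification reach orders of magnitude lower. A mouse could therefore carry a real infection and still be healthy and blot-negative at 700 days, near the end of its life. Across a species barrier, that is a realistic outcome. Even a positive vCJD group wouldn't settle it, since that agent has already passed through a human.

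Then there's the claim about valine. Our controls don't show that this BSE inoculum is potent, or that it would have transmitted to methionine mice. Cattle BSE transmits inefficiently even to many methionine-129 human PrP lines, so the species barrier alone could give us a blank result.

We could conclude that this line developed no clinical disease or blot-detectable brain PrP on primary challenge at this dose. That fits a substantial barrier, but wouldn't establish resistance to infection or protection by valine, and silent infection would remain open until tested. Before finalising, let's add an expression-matched methionine-129 line and confirm the inoculum in bovine PrP mice. We should also keep brain and spleen for immunohistochemistry and a BSE-validated seeding assay such as diagnostic PMCA, with inoculated PrP-null mice to distinguish leftover inoculum from new replication.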